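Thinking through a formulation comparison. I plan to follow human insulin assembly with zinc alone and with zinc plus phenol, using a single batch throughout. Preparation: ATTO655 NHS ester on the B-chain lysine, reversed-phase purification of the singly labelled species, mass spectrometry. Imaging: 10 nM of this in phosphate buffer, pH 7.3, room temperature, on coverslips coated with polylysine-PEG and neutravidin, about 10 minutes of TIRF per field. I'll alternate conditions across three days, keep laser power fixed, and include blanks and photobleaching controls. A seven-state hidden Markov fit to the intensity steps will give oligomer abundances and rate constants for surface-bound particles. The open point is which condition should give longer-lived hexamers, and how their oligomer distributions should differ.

I start with what the additives are meant to do. Zinc coordinates the B10 histidines, while phenol binds pockets between subunits and favours the R6 hexamer, which dissociates much more slowly than T6.

What else does the dye do? LysB29 lies near the dimer interface, so ATTO655 could shift association rates. However, this flexible end tolerates bulky groups, as insulins acylated there still form zinc-phenol hexamers. Both conditions carry the same label, and reversing their order would require it to cancel phenol's strong stabilisation selectively. That seems unlikely.

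Phosphate also binds zinc and can precipitate it, while phenol might weakly quench the dye. Zinc limitation would be shared, lowering hexamer yield in both conditions. Quenching would need to blur the steps or mimic departures, which my single-dye photobleaching controls in each buffer should reveal.

Then there is the coating, which retains and concentrates insulin. At 10 nM, far below the micromolar dimer dissociation constant, the solution is overwhelmingly monomeric, so larger particles will be uncommon and probably surface-assisted. That limits extrapolation to a vial, but I am comparing surface-bound particles on identical coatings.

I expect zinc plus phenol to give the longer-lived hexamers, provided there is enough phenol to occupy its pockets, typically millimolar. Its distribution should shift towards hexamers at the expense of smaller species, while zinc alone should show more transient assemblies. Monomers and dimers may still dominate both. I would report the rates as those of labelled, surface-bound insulin, treating lifetimes limited by bleaching or recording length as lower bounds.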